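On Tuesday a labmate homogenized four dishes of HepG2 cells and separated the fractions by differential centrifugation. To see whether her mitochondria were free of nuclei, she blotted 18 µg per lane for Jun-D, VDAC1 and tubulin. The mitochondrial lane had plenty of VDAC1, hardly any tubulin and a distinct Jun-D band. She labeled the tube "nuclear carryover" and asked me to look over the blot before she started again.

Keep the tube, because this blot leaves its purity undecided. Jun-D is found in the mitochondria of HepG2 cells as well as their nuclei, so even an excellent preparation can give that band. Run the same fractions at equal loading and probe for histone H3, a structural component of chromatin. Make sure the nuclear lane is strong, then inspect the mitochondrial lane on a long exposure. If H3 is absent or barely visible, accept the preparation with its Jun-D. Only a clear H3 band would justify starting over with gentler homogenization.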